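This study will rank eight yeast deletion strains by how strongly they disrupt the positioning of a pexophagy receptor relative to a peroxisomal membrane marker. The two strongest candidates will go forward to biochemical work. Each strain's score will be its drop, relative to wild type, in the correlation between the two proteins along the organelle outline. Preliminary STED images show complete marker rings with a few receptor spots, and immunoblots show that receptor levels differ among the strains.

Scores will come from strains carrying a Halo-tagged marker, imaged by STED, and a receptor-GFP fusion, imaged confocally. Sparse STED spots mainly reflect chance detection and depress correlation, so they could put low-expressing strains first despite normal positioning. We will calculate Pearson's r along registered, STED-traced contours of similar size and report receptor intensity beside every score. Because GFP's advantage rests on observed signal quality, we will verify it first in the faintest strain. Strains that remain dim will stay unranked, and conclusions will be limited to confocal resolution.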